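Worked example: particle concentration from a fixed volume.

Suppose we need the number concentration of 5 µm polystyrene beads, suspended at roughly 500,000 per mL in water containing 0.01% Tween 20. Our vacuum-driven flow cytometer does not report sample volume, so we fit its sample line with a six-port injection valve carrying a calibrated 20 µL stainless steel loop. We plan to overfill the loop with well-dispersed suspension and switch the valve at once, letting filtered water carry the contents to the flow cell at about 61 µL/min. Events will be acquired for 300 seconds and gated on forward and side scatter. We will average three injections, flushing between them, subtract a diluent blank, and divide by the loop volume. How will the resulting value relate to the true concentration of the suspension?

A 20 µL loop at 500,000 beads per mL holds about 10,000 beads. At 61 µL/min, one loop volume passes in about 20 seconds, and 300 seconds delivers 305 µL, or about 15 loop volumes. Because the loop defines the sample volume, dilution by the carrier and modest drift in the vacuum-driven flow do not matter, provided nearly all the beads arrive and are counted.

The first question is whether the acquisition lasts long enough. Flow is laminar, and these beads diffuse too slowly to escape the sluggish streamlines near the wall, so the pulse has a long tail. For ideal parabolic flow, the fraction remaining after N loop volumes is about 1/(4N), which is under 2% here. Ordinary connecting tubing adds little to that.

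Settling could enlarge this tail. Polystyrene is only about 5% denser than water, so a 5 µm bead sinks at roughly 0.7 µm/s, or 14 µm in a typical passage through the loop. Against an assumed bore of 250 to 500 µm, that brings roughly 3 to 7% to the floor, including some already in the slow tail. Tween and low ionic strength discourage adhesion, so some of these will roll onward. A large loss would require minutes of standing or a long, wide transfer line, and the valve is switched at once.

Detector saturation is less of a concern. Even undiluted suspension delivers only about 500 beads per second. With a dead time of roughly 10 to 20 µs per event, coincidence costs about 1% at the peak and less overall.

The result should therefore be a good estimate of the true concentration, probably low by a few percent. As a rough expectation, a suspension at exactly 500,000 per mL would give about 9,500 net events, which divided by 0.020 mL is 475,000 per mL.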